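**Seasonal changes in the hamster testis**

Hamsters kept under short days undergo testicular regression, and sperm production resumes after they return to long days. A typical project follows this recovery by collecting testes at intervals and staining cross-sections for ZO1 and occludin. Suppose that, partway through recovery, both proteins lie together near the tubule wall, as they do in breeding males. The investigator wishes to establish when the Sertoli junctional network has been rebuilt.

Date the rebuilding from confocal surface views of whole-mount seminiferous tubules. Isolated patches of junction can contain both proteins and occupy the correct height without being joined. Because a section samples this layer edge-on, such patches may resemble a finished network, and recovery may be dated too early.

At each time point, separate fresh tubules, clear the interstitial cells with brief collagenase treatment, and fix for 5 hours at 4°C in PBS with 1% paraformaldehyde and 2 mM CaCl₂. Permeabilize, block and label for ZO1. Acquire stacks through the junctional layer nearest the objective and prepare maximum-intensity projections. Leave out the opposite wall, which could appear to bridge gaps. Examine several regions per animal for lines that fully enclose each Sertoli cell.

These conditions come from mouse tissue, so first confirm that they reveal a connected mesh in breeding hamsters, and include such controls in every batch. How often sections conceal breaks is unknown, and changing germ cell numbers may influence the pattern. The return of a sealed barrier requires a separate tracer test.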